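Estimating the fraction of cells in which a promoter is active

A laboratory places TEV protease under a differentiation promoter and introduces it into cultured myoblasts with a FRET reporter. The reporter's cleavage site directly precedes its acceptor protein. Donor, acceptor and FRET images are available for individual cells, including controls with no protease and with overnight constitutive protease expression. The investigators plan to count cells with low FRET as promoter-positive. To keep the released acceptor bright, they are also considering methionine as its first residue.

Most people would begin by setting a FRET threshold, assuming that any cell making protease has cut its reporter by morning. This can miss many positive cells. A site beside a folded domain may remain mostly intact overnight, probably because the enzyme has poor access. The reporter must therefore be validated before cells are counted.

First, calculate FRET efficiency E in each control cell, correcting for bleed-through and direct acceptor excitation. Form R = E(with protease)/E(without protease). The cleaved fraction is approximately 1 − R, and a large residual should be read as intact reporter unless shown otherwise.

Second, titrate the constitutive protease plasmid. If R keeps falling with dose and differs widely among cells, cleavage has not reached a plateau. Any further slowing will then show in the endpoint. With first-order kinetics, a variant of relative rate f leaves R^f. Methionine at P1′, the position after the cut, may slow cleavage very roughly tenfold despite being tolerated in vitro. A reporter that was half cut would then remain over nine tenths intact, and nearly every cell could score negative.

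Third, keep glycine at P1′ and insert a charged spacer of about ten residues, such as one containing a FLAG epitope, before the acceptor. This change matters most, as it can give almost complete cleavage with much less protease. Compare designs at the same subsaturating dose, because saturation conceals differences.

Fourth, follow the calibrated donor-to-acceptor ratio. A rise above one suggests degradation of released acceptor, which a proteasome inhibitor can test. The spacer can preserve this fragment without methionine.

Set the counting threshold once a modest dose gives R near zero, little scatter and a donor-to-acceptor ratio near one. These expectations rest on limited evidence and need checking in myoblasts. The roles of spacer charge and length are unresolved, methionine with a spacer is untested, and proteasome involvement remains tentative.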